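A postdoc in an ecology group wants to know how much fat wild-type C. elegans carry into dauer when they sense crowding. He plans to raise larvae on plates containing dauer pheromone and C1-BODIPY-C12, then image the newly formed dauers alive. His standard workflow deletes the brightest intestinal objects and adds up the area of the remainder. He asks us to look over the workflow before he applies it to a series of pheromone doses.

He should keep the bright objects for now and add a glo-4 comparison before deleting anything. His workflow assumes that they are gut granules. Yet in newly formed daf-2 dauers fed this dye from L1 at 25°C, they are predominantly lipid droplets, and deleting them discards stored fat.

That assignment has not been established for wild-type dauers induced by pheromone. Sharing the dauer stage is no guarantee, since genotype or protocol might govern what the dye labels.

He should raise wild-type and glo-4 larvae side by side on the same pheromone and dye, supplying the label while they still feed. He should then image dauers of equal age with identical settings. The mutant lacks gut granules, so a bright pattern that persists means that granules contribute little. Comparing object size and distribution with siblings fixed for Oil Red O is faster, though less direct.

He should score the bright objects as droplets if they persist in glo-4, and restore the deletion step only if they vanish.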